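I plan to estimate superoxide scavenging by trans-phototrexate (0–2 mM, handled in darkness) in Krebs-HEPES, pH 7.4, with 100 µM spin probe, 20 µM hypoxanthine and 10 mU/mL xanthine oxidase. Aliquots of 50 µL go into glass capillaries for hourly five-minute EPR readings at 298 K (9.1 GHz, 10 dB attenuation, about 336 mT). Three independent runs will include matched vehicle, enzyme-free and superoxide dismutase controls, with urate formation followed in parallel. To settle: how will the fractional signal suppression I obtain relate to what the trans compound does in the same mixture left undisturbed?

Superoxide oxidises the probe to a persistent radical, and EPR counts that product by flipping electron spins in a magnetic field. A scavenger lowers the signal by competing with the probe.

Could the microwaves also change the phototrexate? At 9.1 GHz, photons carry about 4 J/mol, against roughly 300 kJ/mol for the near-UV light that drives trans-to-cis switching, so they cannot isomerise it or break bonds. That leaves heating. Attenuation of 10 dB typically means about 20 mW, and a thin capillary sits where the electric field is weakest, so warming should be slight and shared with the vehicle. Trans is also the thermally stable isomer, so a little warmth would not convert it to cis.

The fractional suppression should therefore match, within experimental error, what the trans compound does in the same mixture left undisturbed in the dark. I will calculate it as 1 − (drug signal/vehicle signal) at matched times after subtracting enzyme-free blanks. With urate formation unchanged, suppression of the dismutase-sensitive signal gives the scavenging estimate.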